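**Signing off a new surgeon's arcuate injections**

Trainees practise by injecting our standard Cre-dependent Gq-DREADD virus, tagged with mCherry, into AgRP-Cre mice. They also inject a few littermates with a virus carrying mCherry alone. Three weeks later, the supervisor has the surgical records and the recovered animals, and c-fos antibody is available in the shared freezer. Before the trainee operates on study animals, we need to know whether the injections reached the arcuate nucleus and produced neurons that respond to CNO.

A hasty count could credit the trainee with activation caused by hunger, or mistake a failed stain for failed surgery. The controls below address both risks. Marker choice would be another concern with a Gs-DREADD, which can phosphorylate CREB in AgRP neurons without detectably inducing c-fos. Our training virus carries the Gq receptor, which does induce c-fos in these cells, so use the standard c-fos procedure.

1. Leave food available overnight and test early in the light phase. Fasting induces c-fos in AgRP neurons and would narrow the difference between groups.
2. Randomize receptor-expressing mice to CNO (1 mg/kg intraperitoneally) or saline, and give CNO to the mCherry-only mice. These controls reveal effects of handling and of the drug itself.
3. Remove food from every cage at injection, so that groups do not differ in how much they eat before collection.
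4. Perfuse two hours later, which allows c-fos protein to accumulate.
5. Cut sections through the whole arcuate nucleus and immunostain for c-fos and mCherry in one batch. Staining the tag reveals cells whose native fluorescence is faint. Include a known c-fos-positive section to show that the antibody worked.
6. Map mCherry on both sides of the brain before viewing c-fos. This keeps the judgement of placement independent of the response.
7. Count coded sections at matched levels with a fixed threshold, so that expectations cannot influence scoring.
8. Calculate 100 × (cells positive for c-fos and mCherry) / (mCherry-positive cells) for each mouse. Sections from one animal are not independent replicates.
9. Sign off the trainee if placement is correct and receptor-expressing mice given CNO clearly exceed both control groups. Expect a gap of tens of percentage points.

If the positive section stains well but the gap is missing, investigate the injections, virus and drug solution. With this receptor, absent c-fos is a real warning, and a phosphorylated CREB stain is not needed to interpret it.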